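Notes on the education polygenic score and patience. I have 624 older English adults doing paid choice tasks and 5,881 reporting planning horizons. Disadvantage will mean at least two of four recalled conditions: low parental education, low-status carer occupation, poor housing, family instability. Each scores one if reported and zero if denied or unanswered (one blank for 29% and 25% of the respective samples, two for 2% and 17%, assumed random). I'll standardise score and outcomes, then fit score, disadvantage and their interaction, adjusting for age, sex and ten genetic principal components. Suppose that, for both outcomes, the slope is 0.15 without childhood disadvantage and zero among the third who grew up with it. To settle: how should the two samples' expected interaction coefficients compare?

Scoring blanks as zero could affect your samples unequally, since two blanks are much commoner in the larger one. The error only runs one way: your disadvantaged group stays pure, with a slope of zero, while some disadvantaged people join the comparison group and dilute its slope.

Suppose, roughly, that three quarters of disadvantaged people have exactly two conditions and most of the rest have three. One random blank then misclassifies about 38% of them, and two blanks about 74%. At your rates, you lose about 12% of the disadvantaged in the choice sample and 22% in the planning sample. However, they join a much larger group, making up only about 6% and 10% of it. Its slope therefore falls from 0.15 to about 0.141 and 0.135. Even halving the interaction would need more misclassified people than there are disadvantaged people to supply, short of losing them all, when dilution would still be only a third.

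You should expect essentially the same interaction in both samples, about −0.14, slightly short of the true −0.15. The expected gap of roughly 0.006 is negligible beside standard errors of about 0.09 and 0.03. The smaller sample may well miss significance, but that would reflect its precision, with the same underlying effect.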